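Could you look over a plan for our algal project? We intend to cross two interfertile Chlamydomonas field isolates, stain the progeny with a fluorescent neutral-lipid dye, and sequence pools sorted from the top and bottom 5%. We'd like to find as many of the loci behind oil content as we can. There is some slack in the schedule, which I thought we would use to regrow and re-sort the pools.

Use the slack to take the population through three meioses before sorting, and keep some first-round progeny for comparison.

In budding yeast sorted on TDH3 reporter expression, three meioses turn up considerably more loci than one, and a pair of extra sorts is no substitute. For an algal lipid trait, treat that as a place to start, with the best number of rounds still open. Your progeny will likewise inherit linked alleles in blocks, and re-sorting enriches those blocks without breaking them up.

Germinate plenty of zygotes, pool the progeny and intermate them, then repeat to reach the third meiosis. Don't select on oil content between rounds. Stain and sort the first and third generations in the same way, correcting fluorescence for cell size. Add a sort that ignores the dye to estimate false discoveries, then sequence and compare allele frequencies between tails.

Experience with extra meioses is mixed across labs, so let your comparison govern later crosses. The result to look for is clearly more third-generation peaks at the same false discovery rate. Without it, go back to your re-sorting plan, and with it, make three rounds standard for these isolates.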